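Counting fluorescent spots is meant to tell a microscopist how much of the protein parkin has moved onto damaged mitochondria. Some cells, however, collect it all into one or two large patches. An inhibitor can shrink these without removing them, so the count barely responds. A tally of objects stops measuring quantity once the contents of each object can change.

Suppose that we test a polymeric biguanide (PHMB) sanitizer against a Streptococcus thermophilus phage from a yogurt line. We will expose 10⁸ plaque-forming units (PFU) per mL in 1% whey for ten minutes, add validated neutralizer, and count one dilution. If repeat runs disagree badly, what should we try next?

This assay also tallies objects without seeing inside them, and anything that gathers individuals together will lower the tally. A plaque, like a patch of parkin, can stand for one unit or many. PHMB can cluster intact lactococcal phages, so suspect it here: lost plaques may overstate inactivation. Neutralizer validation is no protection, since it never exposes phage to active product. The microscopist can switch to area and brightness, but a plaque does not reveal how many phages founded it, so test the counts for consistency.

1. Sample before addition and at 2, 10, 20 and 30 minutes, diluting immediately 50-fold into neutralizer. Run three trials with water controls.
2. Plate consecutive tenfold dilutions, going beyond the first expected blank.
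3. Check that counts drop tenfold per step and that titers never rebound beyond the control's scatter.
4. If both hold, report a reduction in PFU, and seek electron microscopy before claiming kill.
5. If either repeatedly fails, report inactivation as not quantifiable, with aggregation suspected.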